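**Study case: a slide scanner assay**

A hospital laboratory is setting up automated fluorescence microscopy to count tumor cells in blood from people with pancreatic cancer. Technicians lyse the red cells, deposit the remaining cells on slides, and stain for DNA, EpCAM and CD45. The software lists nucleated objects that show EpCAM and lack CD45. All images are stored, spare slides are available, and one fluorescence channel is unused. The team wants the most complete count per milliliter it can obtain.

**1. Which EpCAM-positive tumor cells will the software miss?**

It will reject those carrying CD45, a protein they can pick up from leukocyte vesicles. The exclusion rule loses these cells on a slide just as it does in a cytometer. Their share differs too much between patients for a fixed correction.

**2. How should staining and classification change?**

Stain the spare slides with a lineage pool of CD3, CD14, CD16, CD19, CD20 and CD56 in the free channel. Have the software find every nucleated, EpCAM-positive object. Retain lineage-negative cells whatever their CD45 signal, noting it only as a subgroup label. Queue lineage-positive objects for separate review, because tumor cells sometimes display CD16, CD3 or CD14. Check the images for leukocytes and overlapping cells and, where feasible, pick candidates for copy-number analysis, since genomic confirmation of such cells remains limited.

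**3. What belongs in the report?**

Give (all lineage-negative candidates + verified lineage-positive tumor cells) / mL of blood represented on the slides. Show each subgroup beside its background in an equal volume of healthy blood. Prognostic cutoffs established for CD45-negative counts do not apply to this total.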